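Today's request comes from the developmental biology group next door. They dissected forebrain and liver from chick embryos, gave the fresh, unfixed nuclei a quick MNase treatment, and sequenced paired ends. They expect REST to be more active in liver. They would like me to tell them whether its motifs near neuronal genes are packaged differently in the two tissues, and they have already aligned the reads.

A quick digest without fixation, in tissues expected to differ in REST binding, is what catches my eye. Occupied sites can then leave pieces around 122–137 bp. An ordinary mononucleosome filter would admit some, possibly giving liver an extra "nucleosome" that is really the REST complex.

I'll follow those pieces on their own and map the neighbours from 162–188 bp fragments, which still carry linker. Everything at 138–161 bp gets set aside, even the canonical 147.

Will those numbers transfer to chick tissue? Evidence across labs is mixed, so I must look. In the more strongly bound tissue, I'll chart fragment length by distance from the motif and start the long window above the central patch. Once I know digestion is comparable, both tissues get identical windows, 10 bp midpoint bins, three-bin smoothing and division by the profile mean.

I'll also request REST ChIP from both tissues and H3 ChIP from mild and stronger digests. CTCF sites would be no shortcut as a reference, because their central fragments may include fragile nucleosomes. Meanwhile, my label stays "central signal".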